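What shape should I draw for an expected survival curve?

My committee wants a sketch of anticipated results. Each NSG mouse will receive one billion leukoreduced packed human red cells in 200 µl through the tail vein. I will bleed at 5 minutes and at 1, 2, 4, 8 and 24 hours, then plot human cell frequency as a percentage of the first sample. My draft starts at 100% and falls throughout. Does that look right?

Most people would set the first bleed to 100% and draw a falling curve, and for your experiment that is correct.

The prediction fails when the product is unwashed, leukocyte-enriched whole blood. In that case, the 5-minute sample catches a low point, and cells that were sequestered seem to come back, lifting values above 100% for the next 2–4 hours. You are injecting leukoreduced packed cells, which are not expected to rebound, so keep your sketch.

Let the line pass through 50% at roughly 4 hours and approach zero by 24 hours. Treat that timing as a loose guide, since it rests on limited evidence and your mice could differ by several hours. Once you have data, calculate 100 × frequency at each time ÷ frequency at 5 minutes for every mouse, and check any fitted half-life against where the points actually cross 50%.

Label the axis "percent of 5-minute value", because some of the injected dose will have left the blood before you first sample it.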